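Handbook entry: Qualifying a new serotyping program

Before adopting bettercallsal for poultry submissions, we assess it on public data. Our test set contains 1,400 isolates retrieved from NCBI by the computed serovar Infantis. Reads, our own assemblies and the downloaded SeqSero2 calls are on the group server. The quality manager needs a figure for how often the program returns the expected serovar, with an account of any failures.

A score against the downloaded column could blame bettercallsal for correctly recognising isolates that are not Infantis. Stored SeqSero2 calls can differ from a local run by several percent, mostly in one direction, which is enough to explain most of a new program's apparent failures.

1. **Rerun SeqSero2 on everything.** This step matters most, because sharing a program name does not make two sets of calls interchangeable. Record the version, settings and input type.

2. **Run bettercallsal on reads and SISTR on assemblies.** Give every source its own column, including SISTR's antigen, core genome MLST (cgMLST) and overall calls, so disagreements remain visible.

3. **Compare all pairs of columns.** Agreement equals matching calls divided by isolates compared. Tally conflicts by alternative serovar and antigen to expose systematic shifts. Count incomplete formulas separately.

4. **Set aside likely mixtures.** Look for multiple bettercallsal serovars with SISTR quality warnings. SeqSero2 can join antigens from two strains and name a third serovar.

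5. **Add references for every alternative.** Prefer laboratory-confirmed strains, whose names have independent support.

6. **Build the relevant antigen tree.** Use fliC or fljB for H conflicts and rfb for O conflicts. Include references and undisputed isolates to see which the disputed sequences join.

7. **Cluster cgMLST allele profiles, then pangenome gene content.** These test whether the separation extends across the genome. The cgMLST label merely names the nearest reference and may call an antigenically different relative Infantis. Seven-gene MLST can also miss it.

8. **Decide by group.** Relabel or exclude when local calls, tree and clustering jointly oppose the stored name, whatever the cgMLST label says. Genome similarity alone means unresolved, since serovars can be polyphyletic and references mislabelled.

9. **Report concordance with and without unresolved groups.** Avoid claiming accuracy, because bettercallsal's reference labels also come from NCBI. Confirm representatives with antisera where possible. State that rates may differ for other serovars and that our search missed Infantis filed under other names.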